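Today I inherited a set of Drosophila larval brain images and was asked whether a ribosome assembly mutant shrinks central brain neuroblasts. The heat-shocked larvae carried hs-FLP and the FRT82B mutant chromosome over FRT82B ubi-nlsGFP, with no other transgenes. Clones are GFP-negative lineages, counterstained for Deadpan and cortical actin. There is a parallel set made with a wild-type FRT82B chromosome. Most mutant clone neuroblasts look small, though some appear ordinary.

Ordinary-looking clones in the central brain make me ask what the label actually reports. When labeling depends on loss of GAL80 repression, a neuroblast can silence tub-GAL80 and found a marked lineage that remains heterozygous. That would call for a separate genotype channel and a background estimate.

These larvae, however, carry neither GAL80 nor GAL4. Clones are recognized by losing a directly expressed marker on the wild-type arm, which is already the sort of evidence I would want. That source of false clones is absent, and I have no reason to correct for it.

I will do the standard analysis. I will identify GFP-negative lineages containing a Deadpan-positive neuroblast, code the filenames, and measure each neuroblast's diameter from its actin outline. Then I will compare mutant and wild-type clones of the same age, treating the brain as the unit of replication. The ordinary-sized cells stay in the dataset as mutants, and I will plot the whole distribution. If the spread holds up, lineage differences and leftover protein are reasonable explanations to consider.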